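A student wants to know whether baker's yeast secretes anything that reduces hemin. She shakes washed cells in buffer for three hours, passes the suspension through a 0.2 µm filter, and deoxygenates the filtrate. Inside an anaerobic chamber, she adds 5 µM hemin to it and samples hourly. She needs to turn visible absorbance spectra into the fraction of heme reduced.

Begin with the source of the signal. In alkaline pyridine, ferrous heme forms a complex that absorbs sharply at 557 nm. For a blanked, baseline-corrected spectrum and a 1 cm path, Beer's law gives ferrous heme in µM = 1000 × A557 / 34.7.

Dithionite makes all the heme ferrous, so a second reading gives the total. The constants cancel on division, leaving percent reduced = 100 × A557 before / A557 after.

The numerator includes any reduction during processing. That matters when 40% pyridine touches intact yeast, probably because damaged cells release reductants, and it is why pellets get a brief 10% wash. Here, filtration removed the cells before hemin was added. Nothing remains to leak, so the ordinary reagent is appropriate.

Working anaerobically and omitting ferricyanide, mix 500 µL of sample with 500 µL of deoxygenated 40% pyridine in 0.2 M NaOH. Seal 900 µL in a cuvette and scan from 500 to 600 nm. Add 10 µL of 0.5 M dithionite in 0.5 M NaOH and rescan. Plot percent reduced against incubation time alongside a control of hemin in fresh buffer.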